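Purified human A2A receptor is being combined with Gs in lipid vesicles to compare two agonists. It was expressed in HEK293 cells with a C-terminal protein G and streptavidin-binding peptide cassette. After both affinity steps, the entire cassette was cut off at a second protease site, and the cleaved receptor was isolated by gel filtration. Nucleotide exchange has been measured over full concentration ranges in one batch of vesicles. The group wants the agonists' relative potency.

Start with occupancy. At agonist concentration A and dissociation constant K, the occupied fraction is f = A/(K + A). Let t represent how effectively the available receptors activate Gs. A simple saturating response is E = Em × tf/(1 + tf), where Em is the system's maximum. Substitution gives E = Em × tA/[K + (1 + t)A], so EC50 = K/(1 + t).

Anything that weakens coupling can therefore raise EC50 without changing the binding pocket. This is the likely reason that A2A loses agonist potency for cAMP when it carries a bulky cassette on its tail. That interference requires the cassette to be attached while the receptor signals. Here it was removed before Gs was added, so it cannot contribute to t, and the construct needs no redesign.

Analyse the curves as usual. Fit each for baseline, maximum, slope and EC50. The potency of the first agonist relative to the second is EC50(second)/EC50(first). Report this ratio with its confidence interval, and give both maxima, since the agonists may also differ in efficacy.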